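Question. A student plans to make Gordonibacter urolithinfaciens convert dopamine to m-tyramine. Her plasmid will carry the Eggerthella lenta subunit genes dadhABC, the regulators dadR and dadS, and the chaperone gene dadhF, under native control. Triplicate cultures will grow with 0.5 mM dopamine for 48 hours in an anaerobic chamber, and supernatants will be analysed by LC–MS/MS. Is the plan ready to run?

Model answer. Oxygen damage is the usual fear with such enzymes, but these cultures stay anaerobic.

The weakness is that an enzyme is changing species accompanied only by genes with recognisable jobs. Annotation records resemblance to known proteins, so it can miss partners that an enzyme needs, probably for its production, maturation or electron supply. A new host may have no replacements, even if it makes related enzymes.

Here the student has kept the obvious helper and omitted four others. Her cultures will make no m-tyramine, and she may wrongly reject a suitable host.

The insert should be defined by the whole dopamine-induced cluster. In Gordonibacter, activity requires five accessory genes: the helicase-domain gene dadhD, the hypothetical gene dadhE, the chaperone gene dadhF, and the membrane ferredoxin genes dadhG and dadhH. The predicted anchor dadhC, which looks essential, is dispensable. She should clone dadhA–I with dadR and dadS, and confirm product by LC–MS/MS. Only then should she trim, removing one gene at a time and retesting any combined deletions.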